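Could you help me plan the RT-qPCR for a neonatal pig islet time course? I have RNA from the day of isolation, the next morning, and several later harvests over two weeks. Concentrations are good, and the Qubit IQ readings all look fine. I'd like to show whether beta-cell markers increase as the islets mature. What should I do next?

Run everything on a TapeStation first, because IQ can look fine for RNA that is too fragmented to amplify well. Assume your first two harvests are degraded until proven otherwise. RNA integrity numbers (RIN) around 2 to 3 are typical then, probably from acinar RNase, and later improvement can resemble marker induction.

Compare only harvests with similar RIN, ideally at least 7. If the early ones fail, start around day 3. IQ's weakness is only thinly documented, so check it against RIN and reference Ct, including your worst samples, before using it alone.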